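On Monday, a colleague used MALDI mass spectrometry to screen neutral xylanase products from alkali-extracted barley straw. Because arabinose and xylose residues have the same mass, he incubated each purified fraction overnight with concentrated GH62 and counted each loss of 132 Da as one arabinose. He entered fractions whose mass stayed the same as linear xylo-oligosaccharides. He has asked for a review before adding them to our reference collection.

The entries marked linear are not yet justified. GH62 can fail to remove a single arabinose when an adjoining xylose also has a side chain, whether arabinose or, in acidic material, glucuronic acid. Concentrated enzyme and an overnight wait do not guarantee otherwise. A fragment with two consecutive branches may thus keep its mass and look exactly like a linear isomer. Even the fractions that lost mass may retain arabinose.

He should repeat the screen as follows.

1. Consider the branched candidates for each mass, noting every side chain's linkage, cap and neighbours. Predict GH62 losses only for uncapped, isolated arabinoses.
2. Test GH62 and a GH51 arabinofuranosidase on authentic isolated and adjacent substitutions. GH51 can cleave where crowding stops GH62, but the evidence is slim and other groups' experience is mixed. Include a linear standard too, since contaminating xylosidase would also remove 132 Da.
3. Treat separate portions of each fraction with each enzyme. Keep an undigested portion, and run the isolated standard alongside to demonstrate activity.
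4. Compare the spectra. Equal losses suggest isolated arabinose. Losses seen only with GH51 suggest clustered arabinose, and those fractions must come off the linear list.
5. Where neither enzyme changes the mass, consider capped arabinose as well as its absence. Apply a GH3 known to remove xylose caps, then retest. Crowding may stop GH3 too, and it may also trim the backbone, so a pentose loss alone does not demonstrate a cap.
6. Check by chromatography or electrophoresis that fully debranched products match the expected linear standards. Assign branch positions and linkages by NMR or tandem MS before cataloguing them.

He should not extend this interpretation to doubly substituted xyloses without suitable standards, since it has not been established for them.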